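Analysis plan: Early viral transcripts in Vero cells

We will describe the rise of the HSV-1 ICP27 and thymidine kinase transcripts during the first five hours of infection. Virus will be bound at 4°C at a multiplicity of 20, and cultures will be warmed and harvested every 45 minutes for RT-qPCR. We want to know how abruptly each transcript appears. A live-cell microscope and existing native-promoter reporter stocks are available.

A gradual bulk rise can reflect either slow induction in every cell or abrupt induction at different times. Cold binding does not remove this ambiguity. At 37°C, reporter onset extends beyond three hours, and its interquartile range is about an hour, longer than our harvest interval.

The most effective adjustment for a CMV-driven reporter in Vero cells at our dose is warming to 39°C. That promoter responds to heat, however, and late viral expression gains no clear synchrony. Whether our two genes benefit is unknown, so we will choose conditions as follows.

1. We will bind the native-promoter reporter virus to replicate wells at multiplicity 20 for one hour at 4°C, without serum starvation.
2. We will rapidly warm parallel sets to 37°C and 39°C and hold them there, each with time-matched mock infections to reveal effects of temperature on the host.
3. We will image every ten minutes and score onset with a common threshold. For each well, we will report the median, the interquartile range and the window containing nearly all infected cells. These describe the spread and will not be used to assign its cause.
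4. If that window fits within 45 minutes at 37°C, we will retain 37°C.
5. If it fits only at 39°C, we will stain both native RNAs in single cells across the onset period at both temperatures. We will adopt 39°C only if transcription also begins more uniformly, since stronger fluorescence can make onsets look closer.
6. If neither temperature qualifies, or staining fails to confirm the gain, we will stay at 37°C, space the bulk harvests more widely, and use single-cell measurements to address how abruptly each transcript appears.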